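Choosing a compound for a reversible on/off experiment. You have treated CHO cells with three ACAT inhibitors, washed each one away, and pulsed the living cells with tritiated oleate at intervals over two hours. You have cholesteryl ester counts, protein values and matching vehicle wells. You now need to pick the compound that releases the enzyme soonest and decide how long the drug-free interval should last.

Remeasure recovery in detergent lysates supplied with a fixed excess of cholesterol before ranking anything. Cholesterol collects around ACAT within minutes of inhibition. After washout it drives esterification above vehicle levels, so a partly inhibited enzyme can look fully recovered. Your pulse data could therefore give too short an interval or favor the wrong compound. Dividing by protein, total cholesterol or triglyceride counts cannot correct a local buildup.

1. For each compound and vehicle, seed triplicate wells per time in six-well plates. Treat, wash identically, and harvest before washout and at 15, 30, 60, 90 and 120 minutes.
2. Lyse each well in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Save some for protein measurement.
3. Vortex 10 µL lysate with 100 µL mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). Keep on ice for five minutes.
4. Add about 10 nmol albumin-complexed radiolabeled oleoyl-CoA. Shake for exactly ten minutes at 37°C.
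5. Stop and extract with 2:1 chloroform:methanol, adding 50 µg cholesteryl oleate carrier. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1) and count the cholesteryl ester band.
6. Calculate (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), and convert to percent of time-matched vehicle.

Verify linearity with time and protein. For every compound, confirm dose-dependent inhibition in lysates of unwashed cells. K-604 inhibition survives the detergent and dilution, but a compound that comes off during preparation would look falsely quick to clear. If lysate activity overshoots, check cholesterol saturation and enzyme abundance.

Choose the validated compound whose curve returns to vehicle first, and base the interval on that time. Extend sampling for curves that stay low, since tight-binding, hydrophobic inhibitors can withstand many hours of washing.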